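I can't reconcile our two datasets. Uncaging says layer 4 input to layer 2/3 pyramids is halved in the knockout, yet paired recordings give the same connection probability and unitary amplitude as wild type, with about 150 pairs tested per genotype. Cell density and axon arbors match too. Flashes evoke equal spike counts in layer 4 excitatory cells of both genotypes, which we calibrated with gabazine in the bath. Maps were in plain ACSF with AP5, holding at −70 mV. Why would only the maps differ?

The gabazine is my main suspect, because you calibrated without inhibition but mapped with it intact. Flashes also fire parvalbumin (PV) interneurons, which spike first and can silence excitatory neighbors. Stronger PV or tonic inhibition in knockout layer 4 would reduce spiking during mapping. Paired recordings would miss this because you force each presynaptic spike.

Repeat the cell-attached calibration in the exact mapping solution, including AP5, with about ten cells per genotype, then wash in gabazine. Count spikes summed over the whole grid. A knockout deficit that disappears in gabazine would confirm inhibition as a cause, and you can then remap at powers that equalize firing. Mapping in gabazine risks epileptiform activity, so to test whether PV cells are responsible, express halorhodopsin in them and see whether silencing them around each flash closes the genotype gap.

If spiking still matches, check whether IPSCs are shunting or canceling your EPSCs. Use a cesium internal and hold at the measured chloride reversal potential. Failing that, check whether your pairs sampled only nearby cells, missing a loss of more distant inputs.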